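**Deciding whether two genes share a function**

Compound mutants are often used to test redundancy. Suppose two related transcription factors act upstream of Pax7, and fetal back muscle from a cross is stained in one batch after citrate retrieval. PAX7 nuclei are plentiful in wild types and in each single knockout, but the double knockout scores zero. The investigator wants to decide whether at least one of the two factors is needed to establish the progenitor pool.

Factors that jointly sustain PAX7 levels could give the same pattern, because dim progenitors escape a stain adequate for their littermates. Sensitivity must therefore be demonstrated in the double knockout.

Before blocking, place its sections in acetone at −20°C for 10 minutes and air-dry for another 10. As evidence for this step is slight, test it with and without citrate against citrate alone, including no-primary controls. Recount all genotypes under the condition that best reveals double-knockout nuclei. Infer failed progenitor formation only if independent markers or lineage labeling agree.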